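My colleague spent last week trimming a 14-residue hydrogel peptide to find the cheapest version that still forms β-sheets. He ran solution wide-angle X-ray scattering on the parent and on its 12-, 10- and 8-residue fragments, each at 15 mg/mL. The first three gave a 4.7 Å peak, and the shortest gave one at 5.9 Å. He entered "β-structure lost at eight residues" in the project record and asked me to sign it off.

I would not sign this yet. β-sheet fibrils can lack the 4.7 Å reflection, possibly because oblique packing suppresses it while the strands stay equally close. The 5.9 Å peak may be sheet stacking, although it is below the usual 8–12 Å. For now, he should write, "Packing differs, and β-sheets are not excluded." He should then examine matched, trifluoroacetate-free samples by infrared spectroscopy in D₂O and by cryo-electron microscopy. A strong, narrow band near 1620 cm⁻¹ plus fibrils would support differently packed β-sheets, with stacking remaining a tentative assignment.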